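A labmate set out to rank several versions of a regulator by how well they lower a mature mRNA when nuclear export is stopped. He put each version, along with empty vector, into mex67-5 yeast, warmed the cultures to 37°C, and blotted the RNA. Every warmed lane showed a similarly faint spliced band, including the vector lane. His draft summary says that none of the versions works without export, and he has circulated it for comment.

The faint vector lane undermines that conclusion. The nuclear exosome can degrade transcripts held in the nucleus, so the block itself may have removed the RNA he hoped to see repressed. Near the detection limit, strong and weak regulators look alike.

He should repeat the experiment in mex67-5 rrp6Δ, which lacks a nuclear exosome nuclease, with both single mutants and wild type alongside. After growth at 25°C, he should take a baseline sample and shift half of each culture. An empty-vector pilot at 15, 30, 60 and 120 minutes will identify the earliest harvest when old cytoplasmic mRNA has largely gone and enough spliced RNA remains to show a severalfold drop.

Repression is then 1 − S(construct)/S(empty vector), using SCR1-normalised spliced RNA matched for strain, temperature and time. He should compare it with baseline repression.

Support for this remedy is limited, and other labs report mixed outcomes. Before ranking anything, he must confirm nuclear retention by in situ hybridisation, and check that the deletion raises the control and the unmodified regulator lowers it again.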